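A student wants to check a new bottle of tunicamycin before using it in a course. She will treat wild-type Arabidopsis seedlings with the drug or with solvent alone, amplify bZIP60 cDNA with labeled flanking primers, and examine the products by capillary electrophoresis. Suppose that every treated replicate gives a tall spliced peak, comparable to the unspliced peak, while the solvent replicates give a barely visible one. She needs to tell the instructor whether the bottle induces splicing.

Question 1. When does a peak at the spliced position need a background correction, and does hers?

It needs one when the conclusion rests on a faint signal. This assay produces a small peak at that position without splicing, and both genomic DNA and IRE1 double mutants show it. Someone trying to establish slight IRE1 activity must therefore compare the peak with genomic DNA controls from the same run. Her conclusion rests on a tall peak that appears with the drug. The solvent samples pass through the same assay, so they already show how little signal it gives without treatment. Even if their entire peak were background, the induction would be obvious. She needs no correction.

Question 2. How should she carry out and read the comparison?

She should follow the ordinary procedure. First, she treats matched seedlings for the same length of time, with the same amount of solvent in both groups. Second, she reverse transcribes equal amounts of RNA and amplifies all the samples under the same conditions, with her usual water blank. Third, she runs them together and identifies the two products against the size standard. Finally, she overlays the uncorrected traces and looks for a large increase at the spliced position in each treated replicate. An ordinary gel would also be enough to show a response this strong. Genomic DNA replicates, a detection threshold and an RNA standard curve would add work without changing the answer.

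Question 3. What should she tell the instructor?

She should say that the new tunicamycin strongly induces bZIP60 splicing relative to the solvent control, and attach the overlaid traces. The instructor's question requires neither an exact percentage nor an interpretation of the tiny solvent peak. With the traces described, she should approve the bottle for the course.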